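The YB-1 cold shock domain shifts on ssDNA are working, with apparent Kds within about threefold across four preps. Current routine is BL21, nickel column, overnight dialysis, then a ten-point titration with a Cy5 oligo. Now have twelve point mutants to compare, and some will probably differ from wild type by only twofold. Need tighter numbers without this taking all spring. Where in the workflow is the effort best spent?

Put the effort into measuring the active protein concentration of each prep. My best bet is that your threefold spread comes from differences in folded fraction and in bound bacterial RNA, which can mask DNA binding. The isolated YB-1 cold shock domain is only marginally stable, so mutations could make folding worse.

Spend two days checking this first. Titrate your four wild-type preps side by side, then repeat with fresh dilutions the next day. If the preps keep their rank order, the protein is responsible. In that case, compare the weakest with and without RNase pretreatment, including an RNase-plus-probe control. Tighter binding implicates RNA, but trust a negative result only if the protein stayed soluble and the RNA is gone. If one prep varies just as much between days, standardise temperature, incubation and loading time, and add 0.01% Tween-20 to limit losses during dilution.

For purification, add a 1 M NaCl wash on the nickel column and process small cultures in parallel, with wild type in each batch. Spin after dialysis, look for A260/280 around 0.6 to 0.7 and no RNA on a stained gel, and freeze single-use aliquots. If RNA persists, add anion exchange for all preps. Then titrate each protein against oligo held at least tenfold above its Kd, using unlabelled DNA with a trace of Cy5 probe. With a single-site oligo, the breakpoint gives the active concentration. For mutants too weak for this, rely on A280 and check folding with a thermal melt.

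For the Kds, I would move to plate-based anisotropy if you have a reader, using sixteen points with probe well below Kd. Try your Cy5 oligo, though fluorescein often gives a better window. Otherwise, keep the gels, cluster the points around Kd and quantify loss of free probe. Either way, include wild type in every run and report each mutant as a ratio to it.

Run three independent titrations per mutant and average log Kd, then make two more preps only for the close calls that matter. With a standard deviation of 0.1 log units between preps, three each will usually resolve twofold. Allow about four weeks, and save gel filtration for preps that fail your checks.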